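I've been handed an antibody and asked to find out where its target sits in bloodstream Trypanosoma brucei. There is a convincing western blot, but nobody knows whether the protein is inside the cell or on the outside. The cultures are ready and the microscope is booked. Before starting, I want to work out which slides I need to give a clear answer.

If the location is unknown, it could be under the variant surface glycoprotein (VSG) coat. That rules out relying on my habit of fixing at growth temperature, which seems to seal the coat over shorter proteins, even against Triton. I could get blank cells beside perfect VSG and tubulin slides.

So my priority is getting the cells cold beforehand. I'll add five volumes of ice-cold PBS with glucose and sucrose, spin and wash at 4°C, and only then give them 10 minutes in 3% paraformaldehyde at 0°C.

I'll fix another portion at 37°C and stain both with and without 0.1% Triton, leaving the camera settings alone. Signal on all four would point to an exposed epitope. If it takes detergent at either temperature, I'll suspect an internal one. If it takes cold but no detergent, I'll suspect an external one under the coat. VSG, tubulin and ISG-70 should show me those respective patterns.

The evidence behind this is slim, so I'll want non-penetrating labelling before I call anything external.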